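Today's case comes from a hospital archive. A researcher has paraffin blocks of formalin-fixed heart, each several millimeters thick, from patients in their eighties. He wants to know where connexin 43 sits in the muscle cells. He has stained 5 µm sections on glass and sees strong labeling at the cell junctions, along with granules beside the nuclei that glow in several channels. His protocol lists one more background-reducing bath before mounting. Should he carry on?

Copper sulfate dims lipofuscin, and it can dim antibody fluorescence too. How much that matters depends on the preparation. When a thick block is stained whole and cleared in solvent, copper given afterward can take the specific signal down with the pigment. There, you would give the three-hour copper bath before the antibodies. That advice has only qualitative support, and labs disagree, so you would try it on spare tissue first.

But look at what this man actually stained. It is five microns thick and sits on glass. For such sections, treatment after staining is standard, and the loss is generally modest. So yes, he carries on.

He rinses his slides, puts them in copper sulfate in pH 5 ammonium acetate for his protocol's normal time, washes, and mounts. As always, he keeps an untreated neighboring section and a no-primary control, and he photographs everything at one exposure. If the granules have faded and the junctions remain bright after background subtraction, he can start scoring.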